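Negative controls often keep some of the activity that they are meant to lack. For example, the antibacterial protein colicin N drains potassium from E. coli after binding surface sugars. Mutants missing a sugar-supplying enzyme respond almost normally, perhaps through leftover receptor, whereas mutants unable to attach the sugar show no leakage.

**Exercise**

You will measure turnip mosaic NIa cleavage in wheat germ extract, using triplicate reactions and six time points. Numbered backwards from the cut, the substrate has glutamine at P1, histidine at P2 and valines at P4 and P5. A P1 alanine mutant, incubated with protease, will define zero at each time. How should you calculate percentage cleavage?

**Solution**

The scale depends on an unverified zero, and any reaction persisting there gets subtracted from the real signal. The alanine mutant may resemble the supply mutant, damaged but still recognised. If so, your percentages will be too low.

In leaves, this kind of substrate can still be cut, probably because the enzyme shifts one residue upstream, using the P5 valine as P4 and cutting before the new alanine. Whether that happens in extract needs checking.

Substitute alanine at both P2 and P1, and rescan adjacent cut positions. Blot both mutants, tagged at each end, after incubation with active and inactive protease. Take a fragment-free control as zero, then divide background-corrected product by total substrate and multiply by 100.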